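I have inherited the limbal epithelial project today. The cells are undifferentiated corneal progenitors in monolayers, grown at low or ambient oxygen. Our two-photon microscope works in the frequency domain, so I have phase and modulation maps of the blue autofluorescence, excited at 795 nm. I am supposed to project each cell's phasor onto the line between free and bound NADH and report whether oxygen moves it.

That projection assumes two emitters, but these cells are rich in keratin. It emits blue light and decays in about 1.5 ns, so I could read it as extra bound NADH. Measuring phase collects the same photons that would fool a biexponential fit, and I can't crop out filaments that overlie mitochondria.

My main job, then, is to retune to 720–750 nm, detecting at 450–470 nm. Our present setting is past the point, near 780 nm, where keratin becomes prominent.

I'll first map 725–810 nm using NADH, keratin, a blend, our cells and stromal fibroblasts. If our cells slide toward the keratin phasor and the fibroblasts don't, I'll work below that slide. I haven't seen this validated for limbal cultures, so the check matters.

Oxygen might change keratin abundance, so I need blots from both conditions. I'd also like keratin 14 siRNA with a non-targeting control, though possible metabolic side effects make that only a flag. Even after retuning, I'll describe the fractions as apparent.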